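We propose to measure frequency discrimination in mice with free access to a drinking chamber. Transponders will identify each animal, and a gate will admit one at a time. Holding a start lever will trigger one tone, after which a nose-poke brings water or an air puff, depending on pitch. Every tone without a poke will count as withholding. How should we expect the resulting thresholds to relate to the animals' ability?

Review. Readers may fear that cagemates' responses will be confused, but the gate and transponders prevent that. I looked harder at the pooling of all trials, because an effect looks smaller when mixed with cases that cannot show it. Total kidney lipid in Fabry mice understates treatment differences for this reason, as some forms barely respond.

Where mere entry triggers the tone, mice dashing through, probably with no interest in water, accumulate false alarms. Their d′ falls and their thresholds look worse than they are. This depends on trials starting without the animal asking for one. Here a mouse must hold a lever, so a passing visit produces no tone and never enters the score.

I expect the thresholds to reflect performance on intended attempts. Keep every initiated trial, and take the threshold where d′ crosses 1.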